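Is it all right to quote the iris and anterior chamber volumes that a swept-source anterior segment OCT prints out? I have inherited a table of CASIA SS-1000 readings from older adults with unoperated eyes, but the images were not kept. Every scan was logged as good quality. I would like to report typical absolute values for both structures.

The chamber values are usually adequate, but the iris values are probably 7-10% short. The software routinely trims the poorly lit root and the pupil border, however good the scan. Ideally you would redraw those boundaries. Without images, add about 3-3.5 µL per iris, subtract about 1% per chamber, and call the results estimates. Eyes differ, so see whether your conclusions survive iris additions of 0-8 µL. These allowances rest on limited evidence and may not suit other software versions or eyes with iridotrabecular contact. Check them by hand-correcting some fresh scans if possible.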